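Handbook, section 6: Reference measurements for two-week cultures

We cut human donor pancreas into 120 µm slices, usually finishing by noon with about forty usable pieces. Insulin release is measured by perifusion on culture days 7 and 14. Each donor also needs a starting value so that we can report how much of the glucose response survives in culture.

Take the starting value the day after slicing.

1. Culture the slices for about 24 hours first. Cutting temporarily blunts the glucose response, and hours of washing do not appear to restore it. A same-day reference would exaggerate how much function survives.
2. Use collagen- and fibronectin-coated, gas-permeable perfluorocarbon dishes, because submerged transwells risk starving the core of oxygen. Allow at most three slices in 1 mL per 35 mm dish.
3. Incubate humidified at 30 °C in atmospheric oxygen. Replace the medium every 8–12 hours, including protease inhibitors to limit self-digestion.
4. Shake for 60–90 minutes in Krebs buffer with 3 mM glucose at 37 °C, then flush for 90 minutes at 100 µL/min to settle basal release.
5. Collect one-minute fractions through 3, 16.7 and 3 mM glucose, then 30 mM KCl to check depolarization responses.
6. Divide each fraction's insulin by the basal mean. Compare curve areas within donors, since donors differ widely.

Evidence for this timing is limited. Check it by splitting consecutive slices between same-day and next-day runs.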